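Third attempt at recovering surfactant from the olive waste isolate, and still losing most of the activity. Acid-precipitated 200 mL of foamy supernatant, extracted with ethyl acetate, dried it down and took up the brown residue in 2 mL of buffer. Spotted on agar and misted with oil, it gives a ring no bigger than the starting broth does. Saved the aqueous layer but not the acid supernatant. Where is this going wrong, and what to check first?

My best bet is that the activity went out with the acid supernatant, since not all surfactants precipitate in acid. First, though, check that it's really lost, because ring size doesn't scale linearly with concentration. Test twofold dilutions of extract and broth side by side. Full recovery would let your extract tolerate about 100 times more dilution, while similar endpoints mean roughly 1% recovery. A poorly soluble surfactant may not travel far on agar, so cross-check the dilutions as 20 µL drops on Parafilm, where active samples spread wider than buffer.

Alongside those, test the saved aqueous layer after evaporating residual solvent and neutralizing it, with a buffer blank.

- If neither fraction holds much activity, suspect failed precipitation. Use pH 2 overnight at 4 °C and spin at 10,000 g for 20 minutes, or skip precipitation and extract the acidified broth three times with equal volumes of ethyl acetate.
- If the aqueous layer is active, extraction was incomplete. Keep it at pH 2 to 3 and re-extract, saving any material at the interface. Many lipopeptides dissolve poorly in ethyl acetate, so try 2:1 chloroform and methanol, or extract the next acid pellet directly with methanol.
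- If the extract is cloudy or acidic, or left a film, the surfactant may not have redissolved. Bring it to pH 7.5 to 8 and retest. Also rinse the drying flask with methanol, dry the rinse and assay it in buffer.

Next time, split 40 mL of cell-free broth, precipitating half and directly extracting the rest. Keep every fraction, neutralize before testing, and multiply each volume by its endpoint dilution factor to see where the activity goes. A neutralized acid supernatant that still foams when shaken is a quick clue. If your medium contains olive oil or waste, process an uninoculated control too, because fatty acids carry through and can affect the ring.

If both routes fail, the compound may be acid-sensitive or too polar. Pass untreated supernatant over C18 or XAD resin, wash with water and elute with methanol.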